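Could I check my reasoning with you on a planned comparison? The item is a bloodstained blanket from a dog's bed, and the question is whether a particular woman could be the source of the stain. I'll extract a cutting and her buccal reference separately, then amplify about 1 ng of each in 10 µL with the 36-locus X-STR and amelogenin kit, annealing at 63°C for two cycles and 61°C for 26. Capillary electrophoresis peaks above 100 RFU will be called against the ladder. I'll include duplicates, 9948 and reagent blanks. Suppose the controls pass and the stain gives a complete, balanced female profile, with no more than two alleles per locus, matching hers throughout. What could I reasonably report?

Given where the blanket came from, my first thought is dog DNA, which is almost certainly on it. Could that supply peaks you would call as human? The primers target human sequences, and annealing at 61–63°C discourages mismatched binding. A conserved target such as amelogenin might give an animal product, but I would expect an isolated or off-ladder peak. Dog DNA could not plausibly generate balanced alleles across 36 loci that all happen to match hers. Your complete profile also shows that there was ample human template, while the allele counts and passing controls argue against a mixture or reagent contamination.

So I would take the match at face value. Its weight needs a likelihood ratio from suitable population data, using haplotype frequencies for linked X markers where appropriate.

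You can report that the cutting yielded a single-source human female profile matching hers at every locus. She cannot be excluded, and the result strongly supports her, rather than an unrelated woman, as the source of the human DNA recovered from the stain.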